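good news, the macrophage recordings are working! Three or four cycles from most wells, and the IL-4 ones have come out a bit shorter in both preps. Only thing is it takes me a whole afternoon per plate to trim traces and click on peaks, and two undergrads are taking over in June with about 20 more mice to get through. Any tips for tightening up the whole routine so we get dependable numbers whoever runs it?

Great news! The biggest gain will come from replacing peak clicking with batch fitting in BioDare2 or a short script.

1. Fix one window, say 24 to 96 hours after synchronization, detrend identically, and fit a damped cosine.
2. Set amplitude and fit-quality cutoffs now, review plots blinded, and log exclusions by treatment.
3. Rerun both existing preps, scripting separate period estimates from peaks, troughs, and rising and falling crossings alongside the fit. IL-4 could also alter damping or shape, which can mimic shortening in shallow rhythms. If methods give opposing effects, call the shift unresolved. Then freeze the settings.
4. Write a one-page protocol covering cell density, differentiation day, synchronization and IL-4 timing, and reserve single serum and cytokine lots.
5. Put both conditions on each plate, randomize positions, and compare paired averages with mouse as your n.

Before June, have both students independently run cells from one prep. Agreement within about half an hour is a sensible target.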